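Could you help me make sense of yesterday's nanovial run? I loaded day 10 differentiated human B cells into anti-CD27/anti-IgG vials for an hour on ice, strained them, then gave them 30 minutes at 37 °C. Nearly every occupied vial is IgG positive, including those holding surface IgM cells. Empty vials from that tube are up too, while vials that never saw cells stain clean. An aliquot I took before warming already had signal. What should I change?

Your vials most likely picked up free IgG during loading. Signal before warming puts the problem upstream of the 37 °C step, positive empties point to shared antibody, and the clean cell-free vials argue against your detection reagent. I'd make these changes, in order:

1. Wash out carried-over IgG, then block during loading. Day 10 medium is rich in IgG, and capture works well on ice. Wash the cells three times in 10 to 15 mL of cold buffer, changing tubes for the last wash. Even chilled cells release some, so add soluble anti-IgG to the cells to intercept it, starting at 25 µg/mL, and load immediately without washing again. Use unconjugated antibody, since a biotinylated one could bind the vials. Rinse it out on the strainer before warming, or it will compete for your real signal.

2. Limit release during loading. Dying plasmablasts leak IgG, and live ones secrete much faster if they warm up. Remove dead cells if viability is below about 85%, chill the buffers and centrifuge, and load about one cell per vial or fewer. Strain promptly and rinse well to remove unbound cells.

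3. Reduce sharing at 37 °C, which may add to the background. Dilute the vials about tenfold more than yesterday, spread them in a wide well without shaking, and try 10, 20 and 30 minutes. Longer capture can saturate the vials. Stop with plenty of cold buffer.

To separate the first two causes, incubate fresh vials for an hour on ice with cell-free supernatant from your usual, unblocked cell suspension, collected immediately after washing and again after the cells have sat on ice for an hour. Signal in the first means carryover, while a rise in the second means ongoing release. If the pre-warming aliquot becomes clean but empties still rise at 37 °C, work on the third.

If background persists, load into vials carrying only anti-CD27, strain and wash, then add biotinylated anti-IgG just before warming. Titrate the anti-CD27 down to leave streptavidin sites free.

Keep the pre-warming control next time, add a viability dye, and set your gate against empty vials from the same tube. Load with and without blocker, since the benefit and best dose can vary. You want the empties and most IgM cells near baseline, with a distinct IgG-positive population appearing after warming.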